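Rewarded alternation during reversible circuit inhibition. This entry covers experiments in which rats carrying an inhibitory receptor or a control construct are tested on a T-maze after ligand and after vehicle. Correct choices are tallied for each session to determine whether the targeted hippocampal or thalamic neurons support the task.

Scores reflect room, directional and intramaze cues together, so partly inhibited rats can compensate and appear unimpaired.

1. Plan rotated trials alongside standard ones, because wiping leaves visual and tactile cues intact.
2. Pretrain rotation for at least four drug-free sessions to remove its novelty.
3. Between sample and choice, turn a cross maze 90° or 180° in an unpredictable sequence, so that no arm feature predicts food.
4. Restore the T with its start at the original room position, and reward opposite the sampled location, so that the spatial rule is unchanged.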